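Magnesium-free buffer is meant to unblock NMDA receptors, so that their effect on hormone release can be tested. Cultured intestinal glands can detach in it, probably because their adhesion proteins need magnesium, although a gut cell line tolerates it. Glands lost during washing then lower the hormone signal.

Enzymes held on zeolite particles by a binding peptide raise a similar problem. They survive ordinary washes, yet after mild crosslinking they can still leach under a stronger challenge. The particles lose activity as though the enzyme had been inactivated. In both cases, attachment passes an easy test and fails a harder one, and the missing material is misread.

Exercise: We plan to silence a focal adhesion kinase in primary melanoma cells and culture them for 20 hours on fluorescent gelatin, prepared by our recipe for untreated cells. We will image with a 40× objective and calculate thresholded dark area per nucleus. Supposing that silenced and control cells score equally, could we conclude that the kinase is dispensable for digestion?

Solution: Here too, an attached layer has been proved only under baseline conditions. Gelatin stands in for the glands or enzyme, and altered traction for the harsher liquid. If silenced cells digest less but strip more, the totals could match and conceal a real requirement.

In melanoma this is only a suspicion. However, knocking down the adhesion kinase Pyk2 can make primary glioblastoma cells tear gelatin that controls leave attached, probably through greater tension. Unlike leached enzyme, the displaced material is best sought in images. Before thresholding, examine every condition for sharp gaps next to bright, crumpled gelatin. Mark these blind, exclude them from background and degradation measurements, and report their area separately. For doubtful gaps, repeat with the metalloprotease inhibitor GM6001, which should largely remove digestion while leaving tears. Draw no conclusion until the two are separated.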